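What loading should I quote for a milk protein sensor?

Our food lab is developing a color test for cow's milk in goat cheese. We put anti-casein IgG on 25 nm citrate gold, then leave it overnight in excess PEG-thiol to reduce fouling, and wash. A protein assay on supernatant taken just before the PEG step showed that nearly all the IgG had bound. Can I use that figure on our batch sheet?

Best answer: A figure like yours comes from subtracting free protein from input at one moment, so it misses anything released afterward. A long soak in excess PEG-thiol probably displaces adsorbed IgG, and washed particles can end up with none detectable, although the antibody bound first and never saturated them.

Attach it through sulfur instead, and budget for losing about half. Couple 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate to the IgG overnight (2.5:1, HEPES-buffered saline, pH 8.6). Incubate fresh gold with around ten modified antibodies per particle for two hours before your PEG step. Do all three incubations at 4 °C.

For the batch sheet, measure the finished material. Determine moles of gold particles by absorbance, treat with DTT, heat in SDS (95 °C, 15 minutes), and centrifuge. Read the released protein on a fluorescently stained gel, calibrated with both PEGylated and ordinary IgG. Loading equals (protein mass / molar mass) / moles of particles.

The evidence for this loss is limited and conflicting, so check your existing conjugate too, including its supernatant after backfilling.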